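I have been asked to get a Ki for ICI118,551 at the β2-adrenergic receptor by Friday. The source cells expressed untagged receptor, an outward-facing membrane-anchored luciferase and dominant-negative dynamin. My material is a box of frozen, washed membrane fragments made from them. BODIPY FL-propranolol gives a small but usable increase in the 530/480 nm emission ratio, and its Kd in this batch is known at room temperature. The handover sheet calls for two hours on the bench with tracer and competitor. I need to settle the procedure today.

These are washed fragments, so nothing can deliver new receptors to the membrane I am measuring. That decides the temperature.

With living cells I would hesitate. Bystander BRET follows surface receptor density as well as occupancy, and dominant-negative dynamin blocks uptake without stopping arrival. Over two hours at room temperature, low concentrations of ICI118,551 can lift the signal above tracer alone, possibly by bringing receptors to the surface. There I would incubate on ice. My preparation has no working traffic, and chilling would slow equilibration and require a new Kd.

I will follow the sheet. Alongside the competitor series, I need tracer-free, tracer-only and saturating-competitor wells. After two hours on the bench, I will add substrate, read without washing, subtract the tracer-free ratio and normalize to tracer alone. After the usual look at the points and residuals, I will take the IC50 from a one-site fit and calculate Ki = IC50/(1 + [tracer]/Kd) with the existing Kd. One longer incubation will check equilibrium, and I will report the result as a room-temperature value.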